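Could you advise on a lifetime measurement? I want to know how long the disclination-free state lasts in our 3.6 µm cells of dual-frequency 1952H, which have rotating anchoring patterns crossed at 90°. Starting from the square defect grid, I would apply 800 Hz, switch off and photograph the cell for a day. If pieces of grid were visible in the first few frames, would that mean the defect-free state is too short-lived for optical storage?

No. Direct low-frequency drive can let the old grid partly return, so you could be timing an incomplete erasure. Start instead by sweeping from 5 kHz to 1 kHz at 8 Vrms, making sure this brackets the crossover (1.74 kHz at 20 °C). Hold at 1 kHz, allowing tens of seconds for switching, then turn the field off. This whole sequence gives a stable texture with fewer defects, although some can remain. After relaxation, map any survivors at zero field, including without polarizers, and measure lifetime in the regions that are clear.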